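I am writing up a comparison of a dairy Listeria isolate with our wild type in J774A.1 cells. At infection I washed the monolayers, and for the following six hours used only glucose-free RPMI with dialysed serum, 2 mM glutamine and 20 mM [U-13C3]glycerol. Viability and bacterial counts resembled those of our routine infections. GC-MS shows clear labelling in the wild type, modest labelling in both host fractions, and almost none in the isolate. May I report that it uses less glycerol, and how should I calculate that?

Dismissing this as failed tracer delivery would throw away an interpretable result. That problem arises when glucose is present during labelling, since even 2.5 mM can leave both these macrophages and their bacteria without label from glycerol. Your medium was glucose-free, and the labelled hosts and wild type show that the tracer arrived. Go ahead with the ordinary comparison.

1. Correct each amino acid's mass distribution for natural isotope abundance, keeping the bacterial and host samples separate.
2. Convert each distribution to percentage 13C excess using 100 × Σ(i × fᵢ)/n. Here n is the number of carbons, and fᵢ is the share of molecules in which i are labelled.
3. Tabulate alanine, aspartate and glutamate for each strain beside its own host fraction, showing the variation between independent infections. Expect wild-type values of very roughly a tenth, with hosts several times lower. A clear excess over the host supports direct bacterial use.
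4. Compare triply labelled aspartate between strains. Listeria produces its own aspartate, whereas a trace of labelled alanine could have come from the macrophage. Do not draw conclusions about gluconeogenesis from blank aromatic amino acids, which may be imported.
5. Present your viability measurements and bacterial counts alongside the enrichments. They help exclude poor growth or dying hosts as explanations for the weak signal.
6. If you have data for a mutant unable to catabolise glycerol, include them as a reference. Its labelling should be less than a tenth of the wild type's.

Provided the difference is reproducible, report that the isolate incorporates much less supplied glycerol into its amino acids under these conditions. You have no reason to change the medium. State that the assay cannot see unlabelled glycerol made by the host, and that the values do not measure glycerol's contribution when macrophages are fed glucose.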